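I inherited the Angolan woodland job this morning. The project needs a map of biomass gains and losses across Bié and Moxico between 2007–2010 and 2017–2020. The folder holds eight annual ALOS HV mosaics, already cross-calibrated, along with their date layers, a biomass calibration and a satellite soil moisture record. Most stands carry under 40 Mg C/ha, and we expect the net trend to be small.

My worry is that one damp overpass could outweigh that trend. Averaging would only dilute it. Regressing on soil moisture is tempting, but mosaic stripes can track moisture weakly, probably partly owing to the provider's own adjustments.

I'll let the imagery identify the culprits. I'll make all 16 early-to-late maps of annual percentage change, split them by days between acquisitions to separate path combinations, and discard segments that repeatedly stand out in overlapping windows covering three or four paths. Each year's weight in its period's composite will be its remaining pair count at that pixel. Then I'll convert to biomass and subtract.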